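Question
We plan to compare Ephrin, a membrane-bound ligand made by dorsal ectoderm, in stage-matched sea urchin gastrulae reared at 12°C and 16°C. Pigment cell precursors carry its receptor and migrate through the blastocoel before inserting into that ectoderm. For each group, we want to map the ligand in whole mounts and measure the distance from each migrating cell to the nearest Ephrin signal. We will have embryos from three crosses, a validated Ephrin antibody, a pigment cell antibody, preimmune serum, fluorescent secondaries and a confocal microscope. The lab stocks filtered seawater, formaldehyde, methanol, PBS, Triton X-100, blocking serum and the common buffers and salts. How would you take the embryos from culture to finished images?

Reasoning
The routine choice would be cold methanol, or formaldehyde followed by generous Triton washes. Those methods work well for asking which cells express a protein, since only the cell bodies need to survive. Your distance measurement also needs the outermost ligand-bearing membrane to stay where it was, so let's see what could move it.

Warmer embryos develop faster, but you have matched stages. Antibody specificity is covered by the validation and preimmune serum. Modest overall shrinkage would affect both groups similarly and leave the pattern intact.

But does membrane-bound mean confined to the epithelial sheet? I know, as background, that sea urchin ectoderm and mesenchyme extend very thin filopodia into the blastocoel, and that such structures fix poorly. If Ephrin travels on them, a precursor apparently ten micrometres from its ligand could actually be touching it. I can't be sure it does, but losing those processes would leave convincing dorsal staining while erasing any temperature effect on their reach. Three crosses would simply repeat the error, so this should decide the fixation.

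I'd skip methanol. Transfer embryos with a wide-bore pipette into fresh 4% formaldehyde in a cytoskeleton-preserving buffer of PIPES, EGTA and magnesium, adjusted to seawater osmolarity, for about twenty minutes, starting at their rearing temperature. Let them settle by gravity through PBS washes, permeabilize briefly in 0.05% Triton, and block in serum. Incubate with both primaries overnight at 4°C, with preimmune siblings alongside, then wash, add secondaries and wash again without detergent. Mount in aqueous medium with spacers.

Try this on one spare batch first, comparing blastocoel filopodia in live and processed siblings under high-magnification transmitted light. If they disappear, adjust the fixation before committing the crosses.

Then collect finely spaced stacks through the dorsal ectoderm and blastocoel, using identical settings sensitive enough for faint threads. Measure in three dimensions from each precursor's surface to the nearest Ephrin signal, including any on processes, and compare temperatures within each cross.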